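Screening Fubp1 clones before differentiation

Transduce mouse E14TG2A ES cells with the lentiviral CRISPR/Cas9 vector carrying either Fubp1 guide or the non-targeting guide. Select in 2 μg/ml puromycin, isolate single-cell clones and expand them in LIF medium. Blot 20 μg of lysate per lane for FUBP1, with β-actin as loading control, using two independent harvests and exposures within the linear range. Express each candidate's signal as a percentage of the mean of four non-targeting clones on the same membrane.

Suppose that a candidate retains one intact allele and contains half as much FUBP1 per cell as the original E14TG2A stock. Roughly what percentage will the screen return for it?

The candidate is defined relative to the original stock but measured against non-targeting clones, so the first question is whether those references differ. Transduction, selection and cloning can shift expression in individual clones, but a non-targeting guide gives no particular reason for FUBP1 to move consistently, and LIF keeps both groups in a similar state. If clones vary by roughly 20%, the mean of four is uncertain by about 10%, moving a true 50% to around 45–56%. The controls would have to lose half their FUBP1 to make the candidate look normal, which is unlikely.

The next concern is whether the blot preserves a twofold difference. At roughly 100–200 pg of protein per cell, 20 μg represents 100,000–200,000 cells. FUBP1 is a fairly abundant nuclear protein, so half the usual amount should be readily detectable. Equal protein loading tracks cell number unless cell size changes substantially, which a partial loss is unlikely to cause. Actin can saturate at this load, but the exposures are specified as linear, and even a flattened actin signal would only leave loading errors of perhaps 10–20% uncorrected.

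Finally, integrated Cas9 and guide remain active, so an intact allele could be cut during expansion. Most editing occurs within the first week or two, however, and an allele surviving several weeks of selection and cloning probably reflects weak or silenced editing. Continued loss would appear as a falling signal between harvests, and it does not alter the reading for cells that contain the stated half amount.

The screen should therefore return about 50%, with roughly 40–60% being ordinary scatter. The candidate should appear as a partial reduction, distinct from both the controls and a complete knockout.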